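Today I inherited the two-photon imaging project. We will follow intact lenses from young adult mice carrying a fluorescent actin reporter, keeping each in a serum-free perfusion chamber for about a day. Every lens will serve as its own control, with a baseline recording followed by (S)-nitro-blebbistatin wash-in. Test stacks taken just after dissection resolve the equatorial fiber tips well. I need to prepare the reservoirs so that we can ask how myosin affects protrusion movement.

A before-and-after comparison cannot rescue a baseline whose protrusions are already suppressed. FGF2 can do that at only 5–25 ng/mL, squeezing the tips together too, so the explant differentiation dose of 100 ng/mL is no guide. Both reservoirs will get 1 ng/mL, enough to hold fibers near normal. My wash-in will use 40 µM drug, because the customary 50 µM leaves fibers misshapen.

I cannot assume these tentative values transfer perfectly to perfusion. I will run solvent alone first and see whether the hexagons and posterior lamellipodia still resemble my test stacks.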